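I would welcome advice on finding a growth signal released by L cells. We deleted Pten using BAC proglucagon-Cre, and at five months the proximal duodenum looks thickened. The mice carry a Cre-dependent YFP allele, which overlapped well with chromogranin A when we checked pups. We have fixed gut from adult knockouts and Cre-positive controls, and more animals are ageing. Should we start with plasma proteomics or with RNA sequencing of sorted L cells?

Hold both screens until you know which cells lost Pten. Your driver also recombines in hormone-negative mesenchyme inside villi. Those cells only become evident in the weeks after birth, and an endocrine stain in pups could easily miss them. They can apparently drive overgrowth when Lkb1 is lost. Whether that extends to Pten needs testing.

1. Stain adult knockout and control duodenum for GLP-1, vimentin and α-smooth muscle actin, using both mesenchymal markers because the cells vary.
2. Score lamina propria and epithelium separately in confocal stacks from many villi. Identify stroma by core position, spindle shape and absent hormone, since some L cells contain vimentin.
3. Compare the fraction of villi with YFP-positive cores between genotypes, and inspect the thickened areas. Abundant labelled stroma under mostly unlabelled epithelium would suggest a stromal cause.
4. Measure floxed-allele recombination in separated epithelium and stroma, and check normal Pten expression in control fractions.
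5. If both express it, see whether an epithelium-restricted driver, ideally an endocrine one, reproduces the thickening.

Pursue an L-cell signal only if the phenotype follows the epithelium.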